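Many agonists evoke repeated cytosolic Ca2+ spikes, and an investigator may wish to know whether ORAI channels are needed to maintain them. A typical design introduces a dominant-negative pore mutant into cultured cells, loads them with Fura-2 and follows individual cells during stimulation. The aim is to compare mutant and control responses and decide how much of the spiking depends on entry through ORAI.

The customary validation is to restore Ca2+ after thapsigargin and take a flat trace as complete block. However, a mutant can pass this test and only partly inhibit oscillations. In HEK293 cells, ORAI1-E106Q, ORAI1-E106A, ORAI2-E80Q and ORAI3-E81Q all do so, with E106Q inhibiting least. The surviving spikes look independent of ORAI, yet deleting all three isoforms causes rundown. They are probably maintained by store-operated influx beneath Fura-2's sensitivity, although a store-independent ORAI route is also possible.

Such persistence is established over about 15 minutes in 10 µM carbachol and 2 mM Ca2+. In carbachol-stimulated HSG salivary cells, by contrast, E106Q largely ends oscillations. Each new combination of cells, agonist, dose and expression therefore needs testing.

The test belongs in the oscillation assay itself, against a zero-entry control. Both 5 µM Gd3+ and ORAI1/2/3 triple knockout produce rundown, though their recommendation rests on no comparison with other ways of verifying block. ORAI1 knockout is unsuitable because ORAI2 and ORAI3 remain. So is 1 mM Gd3+, which inhibits extrusion and preserves spiking without entry.

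First, select conditions in which most control cells oscillate, such as those above for HEK293. Second, record control cells and cells with confirmed mutant expression for 15 minutes, each in the presence and absence of 5 µM Gd3+. Third, check that all groups produce an opening spike and that Gd3+ runs the controls down, correcting the assay if they do not. Finally, examine late spiking. Suppression by Gd3+ in mutant cells indicates partial block. If the mutant alone resembles Gd3+-treated controls and Gd3+ has no additional effect, block is functionally complete under those conditions.

Keep the add-back for comparing maximal store-operated entry within its detectable range, and base conclusions about oscillations on the zero-entry comparison.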